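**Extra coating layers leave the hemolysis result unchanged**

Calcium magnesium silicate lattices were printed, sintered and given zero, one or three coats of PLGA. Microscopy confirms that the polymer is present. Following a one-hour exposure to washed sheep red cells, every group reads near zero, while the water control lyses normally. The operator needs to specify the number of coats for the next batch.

**Likely cause:** It is normal to accept these readings and specify the fewest coats, but the exposure may have been too brief to separate the groups. Silicates keep reacting with the buffer, and heavy, coating-dependent lysis can emerge later.

**Remedy:** Repeat at 37 °C with three tubes per group for 1 hour and another three for 24 hours. Match lattice mass, buffer and volume. Give each harvest dedicated saline and water controls, plus lattices without cells as blanks, because background changes overnight. Spin twice, measure A541 − A700, and deduct the blank. Convert to percent with 100 × (lattice − saline)/(water − saline), never mixing harvests. Record both results and select the coating from the 24-hour set.

**If the repeat is unclear:** Use fresher blood if the saline supernatant turns red. Cut the loading if all groups lyse almost fully. If a group stays pale, check whether it strips color from dilute lysate over 24 hours.

**Caution:** Supporting evidence is scant, and your groups may still agree. Late lysis in stagnant buffer justifies investigation but does not establish that an implant is harmful.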